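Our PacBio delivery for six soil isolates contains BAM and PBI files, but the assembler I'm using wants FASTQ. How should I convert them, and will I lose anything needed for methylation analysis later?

Convert them with bam2fastq from PacBio's pbtk package, available through Bioconda, and keep the original BAM and PBI files. The FASTQ retains sequences and quality scores but drops the kinetics and modification tags, so you will assemble from the FASTQ and return to the BAM for methylation.

For each isolate, run `bam2fastq -o isolate1 isolate1.bam` with the PBI in the same folder, which produces isolate1.fastq.gz. Alternatively, `samtools fastq isolate1.bam | gzip > isolate1.fastq.gz` works without the index. If all six isolates are still in one BAM, demultiplex with lima first.

Check which read type you have. Files named hifi_reads.bam are ready to convert, whereas subreads.bam files from a HiFi library should go through ccs first, with `--hifi-kinetics`. A file named simply reads.bam can include lower quality reads, which extracthifi removes. Afterwards, `seqkit stats -a` will show yield and read length. About 30 to 50 times HiFi coverage is ample for assembly.

It is worth checking now that the methylation information was actually delivered. Run `samtools view isolate1.bam | head -n 1 | tr '\t' '\n' | tail -n +12 | cut -c1-2` to list the first read's tags. HiFi kinetics appear as fi, fp, ri and rp, and subread kinetics as ip and pw. MM and ML hold existing modification calls, but these often cover only CpG 5mC. Assuming your isolates are bacteria, you will mainly want 6mA and 4mC, for which the standard analysis needs kinetics. If those are missing, ask the provider promptly, because they are optional in HiFi output and cannot be recreated from your reads.

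Once you have assemblies, the easiest route is SMRT Link's microbial analysis workflow, which your provider may run for you. On the command line, prepare HiFi reads with ccs-kinetics-bystrandify, align them to each isolate's own assembly with pbmm2, then run ipdSummary and motifMaker. This requires unamplified DNA, since PCR erases methylation.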